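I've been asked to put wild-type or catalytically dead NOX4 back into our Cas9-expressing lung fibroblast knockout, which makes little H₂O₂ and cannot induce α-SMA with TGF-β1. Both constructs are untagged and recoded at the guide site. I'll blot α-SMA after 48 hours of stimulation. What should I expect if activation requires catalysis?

The obvious worry is Cas9 cutting the constructs, but recoding deals with that.

I am also disabling one enzyme and reading a downstream response, which a backup could keep going. Blood stem cells can seem indifferent to lowered interferon signalling in albumin medium, possibly because other inflammatory signals take over. Likewise, NOX1 can preserve activation in NOX4-knockout liver stellate cells, sustaining high basal peroxide with flat expression and increased p22phox. That finding varies among labs and needs checking wherever a response survives.

Here the response doesn't survive. Losing NOX4 alone abolishes it, so no backup is covering. I expect wild-type NOX4 to restore induction and the dead enzyme to resemble empty vector. I'll run those three arms at matched construct expression, with and without TGF-β1.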